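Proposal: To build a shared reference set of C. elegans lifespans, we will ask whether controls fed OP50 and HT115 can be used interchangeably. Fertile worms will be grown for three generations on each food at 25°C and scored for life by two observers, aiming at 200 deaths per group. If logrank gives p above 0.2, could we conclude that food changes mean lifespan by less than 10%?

Review: This inference rests on an aggregate over the entire cohort, whenever its members die. Aggregates understate a response that is concentrated in a subset. Yeast two-hybrid binding assays offer an example: for unexplained reasons, a true interaction may switch on only a minority of colonies, which look unconvincing when mixed with the silent majority.

The biology differs here, but the early deaths are likewise the informative subset. At 25°C, E. coli diet mainly shifts mortality before roughly the tenth adult day, and subsequent deaths weaken or offset that evidence. A p-value above 0.2 is compatible with a 15% difference in mean lifespan. Users of the reference set might then credit a food effect to their treatment.

The proposed bound therefore would not follow, nor could a single hazard ratio supply it. Commit in advance to an early-weighted generalized Wilcoxon test, with logrank reported as secondary. Estimate the difference in Kaplan-Meier mean lifespan directly, and claim less than 10% only if its whole confidence interval falls within 10% of the OP50 mean in either direction.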